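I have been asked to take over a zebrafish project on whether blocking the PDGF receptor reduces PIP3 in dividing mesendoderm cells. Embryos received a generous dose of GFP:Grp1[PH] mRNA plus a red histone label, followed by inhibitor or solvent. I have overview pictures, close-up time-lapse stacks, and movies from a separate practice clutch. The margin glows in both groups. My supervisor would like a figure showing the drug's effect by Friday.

The usual move would be to divide margin brightness by brightness elsewhere, but that assumes the glow disappears along with the signal. Heavily expressed Grp1 sensor can persist and even broaden at fly embryo poles with no Torso signaling. It might bind other lipids when PIP3 is scarce, though folded membrane or another PIP3 source could also contribute. My glowing margins therefore cannot tell me that the drug failed.

I need each cell's rim compared with its own interior, at matched points in division. In fly buds, a drop can show at metaphase yet be undetectable a couple of minutes before, so arbitrary snapshots won't do.

1. I'll set the final metaphase frame of each cell to zero and keep at least the previous five minutes.
2. I'll outline cells and nuclei in 3D, using the chromosomes once the envelope breaks down.
3. Shrinking each outline and removing the nucleus gives me cytoplasm. Expanding the outline and removing the shrunken version gives me a shell, which must cover the visible rim.
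4. Within that shell, I'll retain pixels above 105% of mean perinuclear cytoplasm. Their raw mean divided by the raw cytoplasmic mean is my ratio.
5. I'll average cells to get one curve per embryo and plot the curves in full.
6. I'll pick the test time using only the practice clutch, then run a Mann–Whitney test on the remaining embryos at that time.

The cutoff flatters dim rims, so I'll move it and see whether the answer holds. I also want activated PI3K as a high control, and a plain membrane label to reveal changes caused by shape.

The fly evidence is slim, and fish may differ. Friday's figure will show relative sensor recruitment, and I'll follow it with a lower mRNA dose to check the pattern and timing.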